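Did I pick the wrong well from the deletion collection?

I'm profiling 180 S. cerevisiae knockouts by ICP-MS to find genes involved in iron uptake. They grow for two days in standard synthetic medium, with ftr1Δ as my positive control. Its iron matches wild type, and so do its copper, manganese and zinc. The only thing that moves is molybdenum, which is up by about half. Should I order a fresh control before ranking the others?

Your control may be fine. In nutrient-sufficient yeast, losing high-affinity iron uptake can raise Mo without shifting Fe, Cu, Co, Mn or Zn, so ranking on iron could discard your targets. That profile rests on a single screen, and other labs see iron or copper drop. Keep anything with high Mo, low Fe or low Cu, starting about 3.5 robust standard deviations from the reference median. Check that fet3Δ and iron-limited wild type also gain Mo. For high-Mo hits, suspect iron shortage first, including inadequate copper delivery, and mitochondrial dysfunction second.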